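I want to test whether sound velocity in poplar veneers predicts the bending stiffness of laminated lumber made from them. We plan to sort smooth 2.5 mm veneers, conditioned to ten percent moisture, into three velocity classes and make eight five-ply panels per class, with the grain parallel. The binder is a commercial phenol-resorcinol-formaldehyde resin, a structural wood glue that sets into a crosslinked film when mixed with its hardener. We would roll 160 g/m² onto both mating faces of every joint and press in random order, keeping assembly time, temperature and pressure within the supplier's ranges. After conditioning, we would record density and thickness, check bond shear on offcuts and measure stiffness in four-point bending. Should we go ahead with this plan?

Let's start with the physics. Velocity squared times density gives the dynamic modulus along the grain, and parallel plies should carry that stiffness into the panel. Density could blur the ranking, but you are recording it, so the question is really what the glue does besides holding the plies together.

It certainly adds mass. Both faces at 160 g/m² makes 320 per joint, or about 1.3 kg/m² across four joints, against roughly 5 kg of poplar. Panel density will therefore overstate wood density, but by a similar amount in each class.

Could it also add enough stiffness to swamp the veneers? Assuming a little over half is solids, the cured resin amounts to about half a millimetre in a 12.5 mm stack. From general knowledge its modulus is a few gigapascals, below that of poplar along the grain, and the joints lie inside the outer plies, which carry about four fifths of the bending load. It might shift the values slightly, but it is very unlikely to erase the class differences. Deeper penetration into lighter veneers could narrow those differences a little, although smooth 2.5 mm sheets should remain mostly unfilled wood, and any such effect belongs to the product you want to predict.

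The resin brings water too, perhaps enough to raise the wood's moisture by ten points temporarily. That would matter if you tested straight from the press, but you condition first. Pressing could compact the lighter veneers more, which your thickness and density measurements would show. Poor bonds could let the plies slip, and the offcut shear tests cover that. Glue ageing and press drift are spread across classes by the random order.

That leaves replication. Eight separately made panels per class should resolve differences of around ten percent if scatter within classes is five or six percent, which is plausible because lamination averages out veneer defects.

None of these objections holds up against your design, and I am fairly confident that stiffness will rise with velocity class. Yes, go ahead as planned.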